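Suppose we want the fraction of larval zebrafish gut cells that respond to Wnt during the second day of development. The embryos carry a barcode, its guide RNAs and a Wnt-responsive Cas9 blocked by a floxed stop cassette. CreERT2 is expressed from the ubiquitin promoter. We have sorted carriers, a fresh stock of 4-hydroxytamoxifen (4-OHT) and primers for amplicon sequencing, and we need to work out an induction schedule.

Most people would simply bathe the embryos in 4-OHT. To see whether that suffices, assume cells recombine at rate k while both enzyme and drug are present. After an overlap time t, the unlocked fraction is 1 − exp(−kt). With heat-shock CreERT2, each shock probably contributes little to t, which is why such lines need many short pulses. The ubiquitin promoter, however, supplies enzyme continuously, so t is essentially the whole drug exposure. The ordinary bath is therefore right. Treat at 28.5°C with the line's established dose, wash, and sequence alongside vehicle-treated siblings.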